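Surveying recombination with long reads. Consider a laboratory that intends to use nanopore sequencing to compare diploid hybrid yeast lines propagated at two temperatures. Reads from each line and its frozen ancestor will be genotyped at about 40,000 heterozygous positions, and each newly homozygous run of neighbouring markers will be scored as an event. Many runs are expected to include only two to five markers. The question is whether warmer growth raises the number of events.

The first decision is how much support an event needs. With short reads from the S288c/YJM789 hybrid, tracts of ten or more SNPs are upheld by spore genotypes. Smaller ones, chiefly those of two or three SNPs, sometimes contain discordant calls, which may arise from errors in genotyping the diploid. Ample coverage does not settle the matter, and a change of instrument is no assurance that scoring every run is safe.

Nanopore data could need a higher or lower threshold, so take ten as a trial setting. Tally events at each temperature with minimums of two and ten SNPs, and see whether the contrast survives. Then select roughly ten short tracts and a few longer ones for Sanger sequencing in the line and its ancestor. Only the ancestor should show both alleles. Raise the threshold if the longer tracts fail, and lower it only after a more extensive validation.

Because genuine small events are also excluded, the threshold is quoted with each rate. This laboratory should compare its temperatures using tracts that reach ten SNPs or pass the Sanger check, and tabulate the others as candidates.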